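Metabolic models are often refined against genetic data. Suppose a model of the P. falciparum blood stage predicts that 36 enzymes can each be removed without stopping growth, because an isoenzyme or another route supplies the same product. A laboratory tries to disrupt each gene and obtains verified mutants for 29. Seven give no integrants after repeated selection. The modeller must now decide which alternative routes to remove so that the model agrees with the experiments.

No route should yet be removed. Doing so would treat the absence of a mutant as proof of lethality, although defects of construct or locus produce the same outcome however often selection is repeated.

The first task is to estimate technical failure. As a rough allowance, selection-linked disruption misses one dispensable gene in six, so a perfectly correct model would still meet about six failures here. This rate, f, is uncertain and is best measured locally on genes known to be dispensable. If essential genes make up a fraction p of the targets and always fail, then

P(essential | failure) = p / [p + (1 − p)f].

Genes chosen for apparent redundancy should have a low p. At 0.05, only about a quarter of failures would reflect a real requirement.

The second and decisive task is to code all seven as "Undetermined (no integrants recovered)", a value that neither supports nor contradicts the model. Earlier verified knockouts may resolve some. Genome-wide predictions are stored in a separate field, and knockdown results are treated as provisional, because neither reliably matches gene deletion.

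The remainder require conditional inactivation, such as DiCre removal of the catalytic region. Excision is verified by PCR, protein loss is checked where detectable, and growth is compared with a mock-treated culture for about four cycles. A gene becomes "Essential" only when proliferation stops, ideally with confirmation from independent clones or another technique. Only then is there reason to revisit its supposed bypass.

Verified mutants that go on dividing are coded "Dispensable in vitro", with the kind of evidence recorded. Their growth rates are kept as separate measurements, since viability can conceal a substantial cost. Untested failures stay undetermined and enter neither the essential count nor the model's accuracy score. The resulting constraints hold for single-gene losses in asexual parasites under the culture conditions used.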